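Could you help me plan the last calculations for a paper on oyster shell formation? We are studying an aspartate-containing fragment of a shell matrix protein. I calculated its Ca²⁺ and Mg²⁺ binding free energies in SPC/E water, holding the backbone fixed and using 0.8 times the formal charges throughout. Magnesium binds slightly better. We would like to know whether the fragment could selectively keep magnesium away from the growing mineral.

Test the calcium model before building on that ranking. A factor of 0.8 can leave Ca²⁺ underbound while treating Mg²⁺ adequately, so even a lone carboxylate appears to favor magnesium by roughly 3 kJ/mol.

1. Set up neutral acetate systems, scaling ion and ligand by 0.80 for magnesium and 0.85 for calcium. Sample both separation and hydration with metadynamics.

2. Calculate standard binding free energies with volume and activity corrections, and test their dependence on the bound cutoff.

3. Tune the factors independently to reach the experimental windows, which are −7.3 to −3.4 kJ/mol for magnesium and −6.8 to −2.5 for calcium. Their oxygen contacts should stay close to 0.21 and 0.23 nm.

4. Recalculate the fragment with those factors in two backbone conformations, because magnesium can be sensitive to site width.

5. Publish the acetate difference next to the fragment's, and claim selectivity only for a clear excess.

The calcium factor is provisional outside acetate, so a margin of 1–2 kJ/mol cannot support your proposal. Titrating the real fragment would test it directly.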